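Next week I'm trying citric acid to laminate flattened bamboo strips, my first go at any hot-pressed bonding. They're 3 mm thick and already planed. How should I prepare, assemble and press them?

Start with small two-ply pieces, about 100 by 100 mm with the grain parallel, and press at 180 °C and 2 MPa for 20 minutes. Treat these as starting settings, and prepare enough for five or six trials.

Check that planing has removed all the waxy outer skin and the inner lining, since both bond badly. Choose strips of matching thickness without deep cracks, because citric acid fills gaps poorly. Sand with 120 grit just before coating and remove the dust. Water should spread on the surface rather than bead.

Dissolve citric acid in an equal weight of warm water and brush about 100 g/m² onto each mating face, which is 1 g per piece. For half your trials, put about 1.3 g on one face and leave its partner bare. Two coated faces can delaminate in poplar veneer, though bamboo may differ, so keep whichever holds better. Dry at 60 to 80 °C for a few hours, until the faces are barely tacky and the bamboo is at roughly 5% moisture. You can estimate that by drying an uncoated offcut to constant weight at 103 °C. Too much water is the usual cause of blisters.

Put the inner faces together to limit cupping, and place the pair between PTFE sheets and flat metal plates. This size needs 20 kN, or about two tonnes, and your gauge may show oil pressure instead of force. Allow roughly five extra minutes for heating through, ideally checking with a fine thermocouple in one trial joint. Release the pressure over a minute and cool under a weight. Wear goggles and heat gloves, and ventilate the fumes.

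After a few days, trim the edges, split one sample with a chisel and soak another overnight. Brown joints are normal, and torn fibres are a good sign. If the joint is sticky or opens in water, add ten minutes or try 190 °C. Bare patches call for flatter strips or more pressure, while dark, brittle bamboo needs less heat. If contact stays poor, replace half to three quarters of the acid with sucrose and press at 190 to 200 °C, which gives a fuller glue line.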